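When you test whether a manipulation changes carboplatin sensitivity, the usual 72-hour viability assay can miss substantial resistance. In OVCAR-3 ovarian cancer cells assayed with sulforhodamine B, inhibiting miR-200c or miR-141 produces no apparent carboplatin resistance after 72 hours of exposure, but more than 10-fold resistance after 120 hours. The same cells already resist paclitaxel at 72 hours, so stopping there would lead you to wrongly call the resistance paclitaxel-specific. A shift with one drug does not show that the assay is long enough for another.

The cause is not established. One possibility is that carboplatin kills slowly, so an early stain counts doomed cells as survivors. Another is that unequal growth between lines widens the gap over time.

In this system, expect to need the longer exposure. With other cell lines, manipulations, viability assays or slow-acting drugs, masking is not established, but extra plates are cheap, so include them before claiming unchanged sensitivity.

The 72-hour assay is enough when your question concerns that time point, or when it already shows a clear shift and you only need to know whether the response differs. For example, carboplatin resistance from miR-200c/141 overexpression in paclitaxel-selected OVCAR-3/TP cells is visible at both times.

Include matched controls, such as empty-vector cells, and repeat the experiment independently. One option is to seed 2,500 or 5,000 cells per well in 96-well plates. Whatever the density, confirm that untreated wells keep growing through 120 hours. Extend the dose range downward to capture a lower IC50, and fix an extra plate at dosing.

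Normalize each line to its own untreated wells at each time, and calculate fold resistance as IC50(modified)/IC50(control). To correct for growth, calculate GR = 2^[log(T/T0)/log(U/T0)] − 1, where T, U and T0 are the treated, untreated and starting signals. If a late gap persists in the GR curves, report resistance at that exposure time. If correction removes it, suspect unequal growth. If the curves overlap at both times, report no detectable difference through 120 hours. Give every ratio with its exposure time and confidence interval.

Above all, run a 120-hour exposure alongside the 72-hour one before concluding that carboplatin sensitivity is unchanged.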